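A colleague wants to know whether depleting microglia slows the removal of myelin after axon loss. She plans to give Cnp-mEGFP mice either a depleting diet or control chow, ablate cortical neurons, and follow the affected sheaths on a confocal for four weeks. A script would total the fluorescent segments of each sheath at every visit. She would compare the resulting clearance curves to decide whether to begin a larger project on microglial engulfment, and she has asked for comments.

Establish whether the gaps between segments contain membrane before enrolling either group. Cortical sheaths without axons can look like chains of bright pieces that are still linked by dim strands, and confocal imaging can miss the links. Her script would call those stretches cleared. Real shortening is expected, but if depletion changes how much membrane becomes faint, a difference in appearance could pass for a difference in removal. Using identical settings in both groups would not prevent that.

She should take a pilot animal with fragmented sheaths and rescan a few of them, along with healthy neighbors, using more power or more averaging. Each gap should be compared with adjacent background. A connection qualifies only if single slices show a thin strand running along the sheath's route, because blur and passing processes add signal too.

If that reveals nothing, she should examine the same sheaths by two-photon, if available. A workable setup is 920 nm excitation with a 20×, 1.0 NA objective and 1.5 µm z-steps. Its advantage rests on limited qualitative evidence, so it is worth switching only for a meaningful gain in length. Otherwise she can stay on the confocal. Any settings that expose connections must then be used for both diets at every visit, including baseline.

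For analysis, she can select sheaths parallel to the pia and trace EGFP on eight-slice projections. Dim connections count toward length, and only signal-free breaks longer than 1.5 µm are deducted. Each point on a curve is 100 × current length / baseline length. Sheaths with unresolved gaps need two entries, the summed length as a lower bound and the end-to-end span.

She should base the decision on these curves. If depleted mice retain more sheath with the connections included, the larger project has support. If the difference disappears once connections are counted, she should not launch it on a claim of slower clearance.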